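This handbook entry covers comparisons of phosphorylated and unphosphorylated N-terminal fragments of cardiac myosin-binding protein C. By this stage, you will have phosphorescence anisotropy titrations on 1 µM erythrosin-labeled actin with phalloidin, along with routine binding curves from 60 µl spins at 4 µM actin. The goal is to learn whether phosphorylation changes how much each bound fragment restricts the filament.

The usual first move is to calculate occupancy from the routine Kd and Bmax, but these may change with actin concentration.

1. Repeat cosedimentation at 1 µM actin in 240 µl, which keeps pellets measurable. Depletion correction cannot substitute for this.
2. Match the spectroscopy's dye, phalloidin, buffer, temperature and titration range, so that binding reflects the cuvette.
3. Include both forms, because predictions can fail for just one.
4. Plot restriction against measured occupancy, because a twofold overestimate halves the apparent effect per fragment.
5. Overlay predicted and measured binding to see any discrepancy, since evidence is too scant to justify a standard correction.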